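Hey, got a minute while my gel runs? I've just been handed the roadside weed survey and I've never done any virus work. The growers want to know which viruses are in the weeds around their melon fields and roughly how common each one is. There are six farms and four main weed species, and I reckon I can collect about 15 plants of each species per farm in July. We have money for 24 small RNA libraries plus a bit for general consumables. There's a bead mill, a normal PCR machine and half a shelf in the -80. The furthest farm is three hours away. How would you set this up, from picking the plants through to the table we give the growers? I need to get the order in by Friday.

I'd sequence one pool per species per farm (24 libraries) to discover viruses, then count infections by RT-PCR. Infected weeds can make so few viral small RNAs that even a heavily infected pool looks negative.

Pick 15 plants at fixed intervals, regardless of symptoms. Photograph and bag each separately, change gloves, and transport on dry ice. Freeze duplicate 100 mg samples of young leaf in tubes.

Pool equal tissue from one set, mill frozen and extract with TRIzol (CTAB for mucilaginous weeds), keeping some RNA. Request 10 to 20 million reads each and run VirusDetect. Test all 24 pools by RT-PCR, with controls, for every virus found or known locally, and sequence the products. Test the spares from RT-PCR-positive pools, starting with groups of five if money is tight.

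Give growers positives out of plants tested by virus, weed and farm, with confidence intervals. Zero in 15 by RT-PCR still allows about 20% infection. Mark sequencing-only negatives "not detected, number infected undetermined".

By Friday, order 800 tubes, beads, boxes, bags, and extraction and RT-PCR reagents. Primers can await sequencing.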